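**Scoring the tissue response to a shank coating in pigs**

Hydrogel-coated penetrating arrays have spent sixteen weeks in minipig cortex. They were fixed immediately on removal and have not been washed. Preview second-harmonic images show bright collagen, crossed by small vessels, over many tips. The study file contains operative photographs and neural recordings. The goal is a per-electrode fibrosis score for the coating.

Establish where the collagen came from first. Second-harmonic generation shows normal pia as well as scar, and pia torn away at retrieval can drape over tips that sat in cortex. Counting it could wrongly condemn most of an array. Removing vessel pixels will not help, since the membrane between them is collagenous too. Use the vessels as landmarks instead.

1. Retrieve a photograph of the cortex before insertion and one showing the seated array's position and orientation.
2. Acquire tiled stacks of the entire unwashed device. Use side views to assign tissue to the base, shanks, or tips.
3. Trace the vessel walls as seen facing the tips.
4. Draw the electrode grid on the pre-insertion photograph. Mirror your tracing, because the views face opposite ways, and superimpose it. Shared vessel paths indicate the pig's original pia. This is the decisive comparison, but its supporting evidence is limited, so verify that sliding or turning the tracing worsens the fit.
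5. Read the recordings from the matching area. Either those tips never pierced the pia or it covered them later. Large spikes favor penetration followed by displacement at retrieval. Check the last sessions as well, since meningeal growth can raise an array over time. Poor signals settle nothing.
6. Add a nuclear stain and search separately for new growth, because a match does not exclude scar. Cell-rich collagen extending from the base along the shanks, without distinct vessels, suggests fibrosis but does not prove it.
7. Record adherent tissue at each electrode as pial, probably fibrotic, or unresolved. Omit pia from the coating's score, and see whether including unresolved electrodes changes your verdict.

For any device lacking visible vessels or a surgical photograph, the test cannot be used. Report collagen-rich adherent tissue whose origin and position in the living animal are undetermined.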